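To test a peptide meant to detach a sodium channel from its anchor, electrophysiologists measure conductance in sensory neurons. Resting cells show no effect. The reduction emerges after cyclic AMP signalling is stimulated, probably because this sends additional channels to the surface, where they need anchoring to remain.

Muscle biologists face a similar difficulty with steroid-treated zebrafish larvae. Stained fibres may appear sound unless the awake animals are first warmed to encourage swimming, which probably strains weakened fibres until they detach. In each case, something that counts under demand seems negligible at ease.

Worked case

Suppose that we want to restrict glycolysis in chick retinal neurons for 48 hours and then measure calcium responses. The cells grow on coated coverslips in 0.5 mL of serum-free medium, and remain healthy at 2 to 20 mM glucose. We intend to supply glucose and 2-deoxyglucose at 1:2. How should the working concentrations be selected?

The healthy range describes cells whose fuel use is unopposed, and spare capacity can make very different supplies look alike. Adding a competitor corresponds to sensitizing the neurons or exercising the fish. If the low end then proves inadequate, calcium overload in dying cells could be read as altered signalling. The aim differs from that of the fish assay, however: we apply the challenge to find conditions that avoid damage.

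In mouse hippocampal neurons, a constant 1:2 ratio becomes more lethal as glucose falls, even though the inhibitor falls too, whereas 10/20 mM can leave survival unchanged. Survival may require a minimum glucose flux. Whether chick retina behaves likewise must be checked.

Prepare 10/20, 5/10 and 2/4 mM mixtures, each with a control in which mannitol replaces 2-deoxyglucose. Using the intended density and volume, score propidium iodide-positive nuclei at 48 and 72 hours. Select a mixture without excess death, trying more glucose if none qualifies, and confirm that it lowers NADH/NAD+ after about two hours.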